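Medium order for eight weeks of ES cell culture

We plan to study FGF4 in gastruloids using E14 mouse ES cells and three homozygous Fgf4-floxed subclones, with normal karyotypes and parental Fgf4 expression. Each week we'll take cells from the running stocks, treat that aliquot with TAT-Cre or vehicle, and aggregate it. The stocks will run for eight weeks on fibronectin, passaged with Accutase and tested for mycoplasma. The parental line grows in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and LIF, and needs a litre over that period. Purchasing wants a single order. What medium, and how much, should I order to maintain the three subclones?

The order depends on whether the subclones need anything the parental line doesn't, and the obvious candidate is FGF4. Your stocks, though, are floxed and never see Cre. Deletion happens only in the aliquot removed each week, so the cells being maintained keep both alleles, and their parental expression level argues against the loxP sites having weakened the gene. Besides, FGF4 mainly pushes ES cells towards differentiation through ERK, which PD0325901 is there to block. Supplementing the stocks with FGF4 or heparin would buy you nothing.

Eight weeks of MEK inhibition deserves a thought, because prolonged 2i culture can erode imprints and affect chromosome stability. However, E14 is male, which makes it less vulnerable to methylation loss than female lines, your subclones start with normal karyotypes, and the readout is gastruloids rather than live mice. Each Cre sample also has a vehicle partner from the same stock at the same passage, so gradual drift is shared within the comparison. Changing the inhibitor dose for the subclones would just make them harder to compare with the parent.

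Attachment and growth rate could alter the volume. Cells in serum-free 2i can adhere loosely, but fibronectin and Accutase suit those conditions, and nothing you describe suggests that the subclones will grow differently. With the same vessels and feeding schedule, each should use about the litre that the parent does. The aggregates go into N2B27 without the maintenance additives, so that belongs to the experimental budget and doesn't alter this figure.

Order three litres of the same N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and LIF for the subclones, making four litres in total if the parental supply is on the same order. I'm confident in that formulation, and the volume is as reliable as your parental estimate. Since everything arrives together, keep the supplements frozen and make up complete medium in batches that last a week or two.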